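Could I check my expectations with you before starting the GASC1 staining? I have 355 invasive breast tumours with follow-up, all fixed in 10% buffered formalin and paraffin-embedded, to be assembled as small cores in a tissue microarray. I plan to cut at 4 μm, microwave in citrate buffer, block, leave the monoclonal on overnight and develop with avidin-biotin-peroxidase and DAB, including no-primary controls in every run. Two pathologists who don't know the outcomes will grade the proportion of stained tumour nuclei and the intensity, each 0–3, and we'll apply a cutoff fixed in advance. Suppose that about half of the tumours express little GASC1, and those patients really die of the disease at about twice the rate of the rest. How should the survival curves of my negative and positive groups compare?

My first thought is whether a small core could misrepresent its tumour. If GASC1 staining is patchy, some tumours near the cutoff will land in the wrong group. But the choice of spot and the blinded scoring should be unrelated to outcome, so those errors would pull the curves a little closer together. To erase the difference, a core would have to say almost nothing about the rest of its tumour, and nothing here suggests that. As a rough illustration, misclassifying one tumour in ten would reduce a hazard ratio of 2 to about 1.7.

You should have around 175 patients per group, and roughly 70 to 110 breast cancer deaths would give good power across that range.

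So expect the GASC1-negative curve to fall faster and lie below the positive curve for breast cancer-specific survival, with a hazard ratio near 2 or slightly under. If, for example, 80% of positive patients were surviving at ten years, you would expect roughly 64 to 68% of negative patients to be.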